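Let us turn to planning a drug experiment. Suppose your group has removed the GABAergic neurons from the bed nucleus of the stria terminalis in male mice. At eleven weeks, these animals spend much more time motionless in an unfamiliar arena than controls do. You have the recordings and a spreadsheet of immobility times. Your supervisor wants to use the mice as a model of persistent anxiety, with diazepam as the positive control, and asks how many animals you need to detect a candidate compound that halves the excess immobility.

You could put the mean and variance straight into a power calculation, but you might be designing an anticonvulsant screen by accident. The missing neurons normally inhibit excitatory cells in the posterior basolateral amygdala. Without them, mice can become epileptic in one to two months, and entering a new environment seems to bring on seizures. Both the seizure and the suppression afterward can be counted as immobility. Diazepam also suppresses seizures, so a response to it would settle nothing.

Begin with what you have. Look up unexplained deaths, and watch the recordings blind, transfers included. Assign modified Racine stages, where one is facial movement, two is head nodding, three is clonus of one forelimb, four is bilateral clonus with rearing, five is falling and six is death.

Now comes the part on which everything depends: record EEG with synchronized video during the test itself, because your eyes will miss subtle events. Give ablated and control mice frontal and parietal screws, reference them over the cerebellum, and sample at 1 kHz. Capture several days in the home cage, the move and the entire arena session.

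Then lay each immobile bout alongside its trace. With thresholds drawn from baseline and controls, search for spikes and for large discharges that give way to flattening. Report the proportion of mice with seizures. Compute immobility twice, once over all the time and once omitting each seizure and its aftermath until the EEG recovers.

Only now should you consider sample size. If the excess disappears, you have no anxiety effect to plan around. If it persists, chronic epilepsy could still explain it, and a short quiet recording cannot rule out occasional or deep seizures. Earlier testing or acute reversible inhibition may serve you better, again with EEG.

The evidence here is thin. The novelty trigger has not been quantified, nor has the effect on anxiety scores, so you must measure both in your own animals. Until then, tell your supervisor that you have an ablation effect that seizures might explain.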